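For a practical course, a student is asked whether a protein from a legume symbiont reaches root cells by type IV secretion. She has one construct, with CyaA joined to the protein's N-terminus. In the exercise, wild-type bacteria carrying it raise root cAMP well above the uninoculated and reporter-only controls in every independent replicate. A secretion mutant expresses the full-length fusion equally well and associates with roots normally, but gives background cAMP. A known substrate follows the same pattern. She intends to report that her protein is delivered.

**Question 1. When would a single construct leave this kind of question unanswered, and is that so here?**

A single construct leaves it unanswered when it is negative and its orientation has never been validated for that protein. The reporter might hide a signal or interfere with folding or chaperone binding, even when expression is good. Although type IV signals usually lie at the C-terminus, some substrates need CyaA at that end for efficient delivery, and proteins with a shared domain can differ. Such a negative is inconclusive until the other fusion is tested. Her fusion, however, already gives a controlled positive. Its orientation has evidently allowed delivery, so one construct is enough.

**Question 2. How should she get from her readings to a conclusion?**

She should follow the ordinary analysis. First, she establishes background from her own uninoculated and reporter-only roots, since cutoffs do not transfer between setups. Second, she checks that the known substrate shows secretion dependence in this assay. Third, she confirms that her fusion exceeds background reproducibly in wild type. Fourth, she confirms a clear drop in the mutant. Finally, she checks that poor expression or poor contact with roots does not explain that drop. Every condition is met, so she can write up the work without further cloning.

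**Question 3. What may her report claim?**

It may say that the data support type IV secretion-dependent delivery of the protein as an N-terminal CyaA fusion, under the stated conditions and at the stated sampling time. A negative from the reverse fusion would not overturn this, because each orientation is judged separately and one controlled positive suffices. She should not claim to have located the secretion signal. If she later wants to map it, she can begin making truncations in the orientation that she now knows works.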